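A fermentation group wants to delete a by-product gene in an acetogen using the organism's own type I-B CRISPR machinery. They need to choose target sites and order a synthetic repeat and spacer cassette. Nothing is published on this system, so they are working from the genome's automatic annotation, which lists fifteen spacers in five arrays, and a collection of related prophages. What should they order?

Work backward from the order. Target sites need a PAM, the PAM is read beside matches to natural spacers, and the edges of those matches depend on where software ended each repeat. With few repeat copies, some degenerate, it may stop short.

Suppose the true repeat has length R and a spacer has length S. Omitting the repeat's last k bases gives lengths R − k and S + k, so the array still looks regular. However, real targets gain about 0.75k mismatches, and surviving hits yield flanks k bases too far upstream. The group could order a truncated repeat aimed at sites lacking a PAM.

The same error predicts that all spacers will begin alike, which provides the test. Orient each repeat family using transcripts or a characterized relative, and compare its distinct spacers column by column from both ends. Return any nearly invariant terminal run of several bases to the repeat. Then search the prophages and read the motif immediately 5′ of the matches. Confirm it by plasmid interference, choose sites beside it, and build the cassette with the complete repeat.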